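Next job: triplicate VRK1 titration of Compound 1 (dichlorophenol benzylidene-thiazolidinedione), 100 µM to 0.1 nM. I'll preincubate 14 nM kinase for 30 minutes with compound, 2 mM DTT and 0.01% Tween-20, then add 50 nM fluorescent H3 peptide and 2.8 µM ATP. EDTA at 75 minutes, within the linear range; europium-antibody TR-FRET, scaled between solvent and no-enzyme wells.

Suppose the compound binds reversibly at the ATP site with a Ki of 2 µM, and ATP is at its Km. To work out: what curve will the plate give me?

For reversible ATP competition, IC50 = Ki(1 + [ATP]/Km), which gives 4 µM here. The 14 nM kinase is far too dilute to deplete the inhibitor, and phosphorylating all the peptide would consume under 2% of the ATP. With the reaction in its linear range, the scaled signal should track the rate.

Benzylidene-thiazolidinediones carry an interference alert, so optical effects deserve consideration. Delayed europium detection rejects prompt compound fluorescence, and an acceptor-to-donor ratio largely corrects absorption of the excitation light. To move the midpoint appreciably, the compound would have to remove tens of percent of the signal at 4 µM, where its absorbance in a well is roughly a few hundredths. Any effect should be confined to the highest doses, where little signal remains, and adding compound after EDTA would reveal it.

Aggregation or reaction with DTT could also alter potency. However, Tween-20 suppresses colloidal inhibition, and thiol addition to this scaffold is generally weak and reversible, so neither is likely to shift the curve much.

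The plate should give an ordinary descending sigmoid against log concentration, with an IC50 near 4 µM and a Hill slope near 1. Activity should be essentially 100% from 0.1 to 10 nM, then about 98% at 0.1 µM, 80% at 1 µM, 29% at 10 µM and 4% at 100 µM. The lower plateau is only just approached, so fixing the bottom to the no-enzyme value is sensible.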